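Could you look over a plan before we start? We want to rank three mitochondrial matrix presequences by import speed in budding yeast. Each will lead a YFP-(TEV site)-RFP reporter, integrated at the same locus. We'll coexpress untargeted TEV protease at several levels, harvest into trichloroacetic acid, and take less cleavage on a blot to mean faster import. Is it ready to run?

You are relying on a membrane to end a reaction, so I asked whether the enzyme could cross too. It can if its substrate travels folded, with partners still attached. That probably happens in peroxisomes, where TEV protease seems to accompany the reporter and cut it inside. Fast and slow tags then blot alike, and one has to image where the severed fragment ends up.

Your reporters, however, are bound for the mitochondrial matrix. They thread through the TOM and TIM23 channels as unfolded chains, which leaves any bound protease behind. Import should therefore end their exposure, as you assume. Go ahead with the blots, and compare the presequences at a shared protease level that gives partial cleavage.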